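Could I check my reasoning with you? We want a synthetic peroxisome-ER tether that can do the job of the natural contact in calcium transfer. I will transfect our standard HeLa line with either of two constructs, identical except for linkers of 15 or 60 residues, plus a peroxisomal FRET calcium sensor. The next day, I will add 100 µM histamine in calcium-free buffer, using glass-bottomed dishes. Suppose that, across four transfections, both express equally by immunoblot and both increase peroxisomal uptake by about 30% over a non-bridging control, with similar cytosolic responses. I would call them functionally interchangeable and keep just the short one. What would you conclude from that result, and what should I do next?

The comparison is well controlled as far as it goes. Similar cytosolic responses argue against altered ER release, calcium-free buffer removes influx, and the non-bridging control accounts for loading a membrane with extra protein. An immunoblot hides variation between cells, but that is unlikely to manufacture agreement across four transfections.

A ceiling deserves more thought, since 100 µM histamine is close to maximal and could flatten differences. However, the control evidently leaves room for an increase, and nothing stated suggests that the sensor saturates just above it. I would not redesign the experiment on that suspicion.

The weak point is the cell line. Standard HeLa cells retain their natural contacts, largely held by ACBD5 binding to VAP proteins, so you are measuring what each construct adds to a working junction. Both could enlarge or stabilize that junction while native proteins set the spacing at which calcium passes. Linker length would then appear irrelevant because neither linker has to establish the geometry. Without that support, 15 residues might capture the ER poorly or exclude bulky IP3 receptors, while 60 might succeed. A flexible 60-residue chain is often fairly compact, so real equivalence is also plausible. Your result would look the same either way, and your goal of replacing the contact depends on the difference.

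I would conclude that both constructs similarly enhance uptake when natural contacts are present. I am confident this does not establish interchangeability, although failure of the short one is only a risk. Keep both and repeat the comparison in ACBD5-knockout HeLa, with the non-bridging control in knockout and parental cells. Confirm that the knockout reduces contact and uptake, and drop the long construct only if the short one restores uptake equally well.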